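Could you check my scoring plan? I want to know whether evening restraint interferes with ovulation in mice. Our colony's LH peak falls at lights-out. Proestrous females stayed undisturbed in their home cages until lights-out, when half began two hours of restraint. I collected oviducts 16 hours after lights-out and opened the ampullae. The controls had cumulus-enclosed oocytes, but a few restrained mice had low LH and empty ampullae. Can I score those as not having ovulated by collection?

Yes. An empty ampulla misleads when stress earlier on proestrus may have advanced ovulation, giving oocytes time to move down the oviduct. That situation calls for searching the whole tube. Your restraint began at the normal LH peak, however, and ovulation follows its hormonal trigger by roughly 12 hours. Any oocytes released should therefore still be in the ampulla, like those of your controls.

Use your ampullary counts, compare the proportion ovulating between groups, and report the empty animals as having no ovulation detected by collection. Later ovulation remains possible.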